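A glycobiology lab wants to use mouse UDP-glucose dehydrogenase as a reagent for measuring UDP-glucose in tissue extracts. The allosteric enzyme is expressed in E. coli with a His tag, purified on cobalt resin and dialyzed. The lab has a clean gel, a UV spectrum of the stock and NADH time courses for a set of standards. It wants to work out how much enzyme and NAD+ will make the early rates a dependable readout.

An early rate depends on how much enzyme is active at mixing. Human UDP-glucose dehydrogenase leaves E. coli mostly occupied by UDP-4-keto-xylose, which stabilizes an inactive hexamer. Rates therefore start low, and apparent Km values are inflated. High salt, dialysis and gel filtration leave this inhibitor in place. Evidence in other allosteric homologs is thin, so the mouse enzyme's occupancy must be measured.

The stock's absorbance is the sum of protein and nucleotide contributions. Boiling precipitates the protein and releases the nucleotide, separating the two terms. Scan imidazole-free stock at about 7 mg/mL, boil it for one minute, cool, centrifuge and scan the supernatant. For a 1 cm path, Beer's law gives the following molar concentrations.

N = supernatant A262 / 9,820

P = (original A280 − supernatant A280) / ε

Here ε is the mouse subunit's extinction coefficient, replacing the human value of 50,600. The subtraction removes the nucleotide's share of A280, so N/P is nucleotide per subunit.

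If that ratio is appreciable, the ligand must be released while the protein is held in place. First check that an aliquot tolerates pH 9.2. Then load the column and wash to baseline with 50 mM Na/K phosphate, pH 7.8, supplemented successively with 300 mM NaCl plus 5 mM imidazole, with 1 M NaCl, and with 10% glycerol.

The decisive wash is **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**. It must lack glycerol, which binds borate and acidifies it. Prepare about 20 column volumes and continue until the 260 nm peak ends. Elute in phosphate with 300 mM imidazole and dialyze.

Successful removal predicts N/P near zero, so wash longer if nucleotide remains. It also predicts a lag-free 340 nm trace with 100 nM enzyme, 5 mM NAD+ and 400 µM UDP-glucose at pH 7.5 and 25 °C. Five minutes with 1 µM UDP-xylose should restore the lag if the mouse enzyme behaves like the human one. Only then should the assay be calibrated.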